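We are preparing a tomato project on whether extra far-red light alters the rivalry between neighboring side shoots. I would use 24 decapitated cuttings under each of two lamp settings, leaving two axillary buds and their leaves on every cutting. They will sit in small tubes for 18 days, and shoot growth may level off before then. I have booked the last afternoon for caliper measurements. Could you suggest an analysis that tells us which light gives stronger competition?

Book a short session every day as well, because your shoots might stop before you score them. In two-bud explants of Arabidopsis SIP1pin1smxl678, one bud often takes the lead and stops, and then the other grows. Final lengths hide the early dominance. Whether tomato behaves this way is unsettled, but if it does under one lamp, you could mistake taking turns for relaxed competition.

1. Number the cuttings and measure the upper and lower buds daily through day 18. Record them by position, since the longer one can change.

2. Define an active bud before comparing treatments. Growth above 2.5 mm/day works in Arabidopsis and gives you a starting point. Report the percentage of cuttings with an active bud under each lamp, and score only those.

3. Calculate the final relative growth index: RGI = longer length / (upper length + lower length). It runs from 0.5 for equal shoots to 1 for complete dominance.

4. Draw a plot for every cutting, with lower length on one axis and upper length on the other, and connect the days in order. This step matters most. Shoots growing together trace a diagonal, while a lone leader runs along an axis. A run along an axis followed by a turn toward the diagonal shows a handover.

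5. If you find handovers and need to know whether the leader was holding its neighbor back, the first thing to try is removing it early in a subset of fresh cuttings. Keep its adjoining leaf. An earlier start by the remaining bud than in intact controls supports inhibition. Unchanged timing points to that bud's own slow activation.

If neither lamp produces handovers, compare the treatments by final RGI. If either does, present the paths alongside RGI, and do not conclude from a lower score that the light weakened competition.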